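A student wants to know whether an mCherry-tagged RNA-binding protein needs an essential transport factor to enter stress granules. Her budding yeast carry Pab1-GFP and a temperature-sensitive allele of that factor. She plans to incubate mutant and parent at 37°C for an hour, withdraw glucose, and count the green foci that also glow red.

**1. Why might she have little to count?**

An hour at 37°C can itself suppress starvation-induced granules, even in the parent.

**2. How should she inactivate the factor?**

She should resuspend cells in glucose medium prewarmed to 37°C, wait about 10 minutes, then starve them warm for 10. Alternatively, she can try an hour at 33°C. Evidence for these timings is limited, so she should confirm inactivation and compare shifted with unshifted parent cells.

**3. What if the parent's granules remain sparse?**

She should reduce the heating. Longer starvation may let granules dissolve.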